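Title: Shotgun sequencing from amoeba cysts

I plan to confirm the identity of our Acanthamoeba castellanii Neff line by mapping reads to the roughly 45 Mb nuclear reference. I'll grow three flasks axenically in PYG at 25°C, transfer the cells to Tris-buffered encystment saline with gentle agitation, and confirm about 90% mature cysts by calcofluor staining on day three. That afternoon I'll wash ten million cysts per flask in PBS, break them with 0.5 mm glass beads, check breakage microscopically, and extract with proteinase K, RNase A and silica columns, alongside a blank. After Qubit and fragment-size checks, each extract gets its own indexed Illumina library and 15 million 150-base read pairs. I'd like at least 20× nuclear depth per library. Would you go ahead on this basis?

Fifteen million pairs of 150-base reads give 4.5 Gb, or about 100-fold coverage of a 45 Mb genome before losses. Reaching 20-fold therefore requires only a fifth of the bases to be usable nuclear sequence, so I am looking for something that could consume the other four fifths.

Mitochondrial DNA is the obvious competitor, since Acanthamoeba carries many copies and a total extraction will recover them. But even if it took half the reads, and trimming, duplicates and overlapping mates removed a third of the remainder, my rough estimate is still 33-fold. Axenic growth avoids DNA from food bacteria, and any yeast DNA from PYG should be largely removed by the saline transfer and washes. Nothing here suggests a heavy endosymbiont load.

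Encystment saline also starves the cells, prompting them to digest their own contents and potentially lowering DNA per cell. Mature cysts nevertheless retain their nuclear genome. Ten million would contain roughly half a microgram even at one genome copy each, and this organism is polyploid, so input should be ample. The remaining trophozoites or immature cysts carry the same genome and cannot confuse identification. Calcofluor is only a check on a sample, and PBS should do little to walled cells.

The beads will shear DNA as well as open cysts, but short-read libraries need fragments of only a few hundred bases, and size is being checked. Glass can also bind DNA in chaotropic buffer, although the starting excess allows for losses and Qubit would reveal a poor yield. Wall polysaccharides could burden the columns, but most should leave with the debris and washes. Proteinase K deals with released nucleases, while microscopy guards against leaving the cysts unopened.

I would go ahead as planned. The risk of falling below 20-fold nuclear depth looks low, and I am fairly confident that each library will provide enough sequence to check your line against the Neff reference.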